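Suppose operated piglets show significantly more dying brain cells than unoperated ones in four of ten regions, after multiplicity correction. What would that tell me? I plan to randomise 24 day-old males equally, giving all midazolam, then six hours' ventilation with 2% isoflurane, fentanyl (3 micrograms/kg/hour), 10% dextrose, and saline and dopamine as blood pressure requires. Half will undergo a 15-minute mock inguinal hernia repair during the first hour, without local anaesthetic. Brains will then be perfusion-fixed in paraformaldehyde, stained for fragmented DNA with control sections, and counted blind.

I'm counting cells whose DNA has fragmented by the time of fixation, so I start with what could injure them. Developmental death, midazolam and isoflurane contribute in both groups. Surgery adds nociception and inflammation, but could it also add hypotension, hypoxia or cooling? To explain the result, I'd need a substantial or sustained difference. A 15-minute superficial operation with little bleeding, in ventilated animals receiving pressure support, is unlikely to produce one. I'd check gases, temperature, glucose and dopamine totals, remembering that disturbances caused by surgery are part of its effect.

Next, injured cells must become stainable within roughly five hours. That is enough for early apoptosis in newborn brain, though slower deaths will be missed and a few corpses cleared. Some counted cells might have died later anyway, so this snapshot cannot establish permanent extra loss.

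Perfusion then washes out blood and fixes fragmented DNA in place. Handling can create false staining, and sectioning leaves most tissue unsampled, but either would have to favour one group. With common processing, control sections and blind counting, I see no reason it would.

I'd therefore conclude that surgery increases early brain cell death beyond that seen with this anaesthetic regimen alone, in those four regions. The other six are not necessarily spared. I wouldn't yet know which cell types died, whether nociception or inflammation was responsible, or whether function suffers. I'd next co-stain adjacent sections for cleaved caspase-3 and neuronal and oligodendrocyte markers.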